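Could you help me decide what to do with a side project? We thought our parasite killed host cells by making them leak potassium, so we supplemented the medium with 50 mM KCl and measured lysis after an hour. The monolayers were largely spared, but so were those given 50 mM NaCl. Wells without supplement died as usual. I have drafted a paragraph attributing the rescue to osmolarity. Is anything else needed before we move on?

Such data can arise when both salts are near maximal protection, which conceals any difference in potency. Sodium and choline chloride can each suppress killing themselves.

Before dropping the hypothesis, titrate KCl and both controls twofold from about 1.5 to 50 mM, alongside potassium sulfate at half the molarity. Subtract salt-matched background, normalize to unsupplemented killing, and fit the added cation concentration giving half-maximal inhibition (IC50). If both potassium salts have similar IC50s, reliably below those of the controls, protection is potassium-selective, although it could still act on either organism.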